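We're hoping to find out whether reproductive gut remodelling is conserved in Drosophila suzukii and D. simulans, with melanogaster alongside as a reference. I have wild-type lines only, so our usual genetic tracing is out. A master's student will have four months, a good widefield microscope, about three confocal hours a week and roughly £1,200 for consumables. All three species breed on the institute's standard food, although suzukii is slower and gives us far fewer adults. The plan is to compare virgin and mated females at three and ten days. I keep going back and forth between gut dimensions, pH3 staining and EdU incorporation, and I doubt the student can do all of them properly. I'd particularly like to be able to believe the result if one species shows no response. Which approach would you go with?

I'd make gut dimensions the primary readout, count pH3 in those same guts, and drop EdU. Size tests remodelling directly and accumulates over time, so you're unlikely to miss it by choosing the wrong day. Mitoses are sparse and transient, but the pH3 epitope is conserved and you can count it on the widefield. EdU depends on feeding, which varies with both species and mating.

Spend the first month expanding suzukii and reproducing the melanogaster response, the next two collecting, and the last analysing. Twelve groups of about 20 guts, spread over three or four independent cohorts, is manageable, and your budget should cover the staining. Mount with spacers because squashing changes width, and measure posterior midgut width and total length blind, with wing length as a body size covariate. Save the confocal for checking pH3 and enterocyte size in a subset.

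For a believable negative, I'd build in the following:

- Confirm mating by observing copulation or checking individual females for larvae, and check that virgin vials have none. Suzukii can be reluctant, so pilot with mature females in the morning.
- Count days three and ten from mating, with age-matched virgins, and run melanogaster in every batch.
- Check that virgin mitoses are low. Virgin vials can grow microbial slime even on preserved food, probably because no larvae churn it, and this raises gut renewal and can hide a mating response. Pilot your food with virgins of each species, flip all groups every one or two days, and record and exclude slimy vials. If slime appears, try raising Nipagin to about 3 g/L for all groups, checking that surfaces stay clean and each species survives and lays normally.
- Record egg output. Suzukii laying poorly on your food may have little demand for a bigger gut, so try a yeast supplement in the pilot and give it to all species if it helps.
- Feed a few females of each species bleomycin or DSS to show that you can detect increased mitoses.
- Decide beforehand what would count as meaningful growth, perhaps half the melanogaster response, and adjust numbers using the pilot variance. Claim no meaningful response only if the confidence interval excludes that value.

If suzukii numbers run short, keep the replication and drop day ten at first. If one species then shows neither growth nor mitoses, that is the place for a later time point and a small continuous EdU experiment to catch a missed burst.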